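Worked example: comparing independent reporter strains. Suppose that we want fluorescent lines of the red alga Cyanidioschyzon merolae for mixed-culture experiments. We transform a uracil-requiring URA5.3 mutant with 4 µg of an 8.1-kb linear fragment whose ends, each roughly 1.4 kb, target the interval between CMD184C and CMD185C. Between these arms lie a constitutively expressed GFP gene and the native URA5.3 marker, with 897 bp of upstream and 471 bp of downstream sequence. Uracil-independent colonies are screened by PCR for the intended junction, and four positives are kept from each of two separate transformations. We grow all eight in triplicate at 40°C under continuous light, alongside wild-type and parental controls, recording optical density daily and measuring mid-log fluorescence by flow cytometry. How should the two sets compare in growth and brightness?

Let's imagine that our mixed cultures eventually mislead us, although every junction PCR was positive and the controls grew as expected. Working backwards, what could we have missed? A junction product shows that the fragment reached its target, but it doesn't count copies. A tandem array or an extra insertion elsewhere could pass that screen and make one line much brighter than another.

For that to separate our two sets, multicopy clones would have to be common and unevenly distributed between transformations. The strongest reason for them to be common would be a weak marker, since selection would then favour cells carrying several copies. Here we have the alga's own URA5.3 gene with substantial native flanking sequence, and one copy of that gene supports the haploid wild type. Extra copies should offer little advantage. With 1.4-kb arms and this organism's efficient homologous recombination, a single-copy replacement is the likeliest product.

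We might also worry that the native marker simply repairs the mutant URA5.3 locus, giving uracil independence without GFP. That can happen, but those colonies would lack the intended junction, so our screen removes them. The lines we keep should have the same reporter, under the same promoter, at the same neutral site, whichever transformation produced them.

So we expect the two sets to be essentially indistinguishable in both growth and brightness. All eight should grow at about the wild-type rate without uracil, while the parent needs supplementation. Each should give a similar mid-log GFP distribution above the controls' autofluorescence, with modest variation among clones and no consistent difference between transformations. An isolated, unusually bright clone would merit a copy-number check by qPCR, but the comparison can go ahead as planned.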